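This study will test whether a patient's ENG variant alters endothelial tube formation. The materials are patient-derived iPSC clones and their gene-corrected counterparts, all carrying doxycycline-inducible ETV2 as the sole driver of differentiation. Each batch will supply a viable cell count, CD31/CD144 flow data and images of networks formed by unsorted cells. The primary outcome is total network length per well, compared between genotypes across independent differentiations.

The endothelial fraction of an ETV2-induced culture is strongly shaped by its induction medium, so a network defect could merely reflect unconverted cells. Advanced DMEM/F12-based medium will be excluded because it converts only about a third, and mTeSR because it leaves about a fifth negative. Insulin, including that in ITS and standard B-27, reduces purity and will be withheld during induction.

All clones will be seeded in six-well plates to reach near confluence overnight, rinsed, and given plain DMEM/F12 with 1 µg/mL doxycycline daily for 72 hours. We anticipate over 95% CD31+CD144+ cells without net growth. As support comes from few lines, acceptance limits will follow three independent pilots per clone at 1, 2 and 3 million cells per well.

We will report purity and yield (viable harvest × double-positive fraction ÷ number seeded) by genotype, including failed batches. Accepted batches will expand for two days on collagen IV in human endothelial serum-free medium with 2% B-27 and 20 ng/mL FGF2. Network length will then be compared at equal cell input, with each differentiation as one replicate nested within its clone.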